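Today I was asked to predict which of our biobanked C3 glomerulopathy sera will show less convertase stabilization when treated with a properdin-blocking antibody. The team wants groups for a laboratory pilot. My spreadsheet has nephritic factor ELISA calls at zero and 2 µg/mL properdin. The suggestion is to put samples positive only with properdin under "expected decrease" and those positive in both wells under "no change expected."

The second group worries me. It assumes that continued binding proves independence, but it could include properdin-inhibited antibodies. These often remain detectable at such a low properdin concentration, and their stabilizing activity would appear under blockade. I need a third group for possible increases, and I need functional results to fill it.

I will supplement each serum with an equal volume of normal serum and follow convertase activity on rabbit erythrocytes, with C5 blocked during assembly and lysis developed afterward. One arm gets Salp20 at 6.25 µg/mL of undiluted serum to block properdin. After each arm's control has decayed, I will calculate patient-to-pool lysis ratios, using that arm's healthy mean plus three standard deviations as the cutoff.

Activity only with properdin predicts a decrease, activity in both arms predicts persistence, and activity only under blockade predicts unmasking. Purified immunoglobulin in depleted and normal serum will check those assignments, supported by a properdin titration of binding. My predictions will cover the bench only, since unmasking has not been shown in patients.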